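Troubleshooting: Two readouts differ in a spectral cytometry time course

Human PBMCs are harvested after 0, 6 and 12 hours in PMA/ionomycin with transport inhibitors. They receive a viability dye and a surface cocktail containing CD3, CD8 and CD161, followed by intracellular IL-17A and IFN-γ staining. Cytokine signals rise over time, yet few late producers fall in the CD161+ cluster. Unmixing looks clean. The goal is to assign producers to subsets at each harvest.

Move anti-CD161 out of the surface cocktail and into the intracellular cytokine mix. PMA/ionomycin appears to drive CD161 into the cell, where a surface antibody cannot reach it on any instrument. Responders then land in the negative cluster, although at least some of their signal is recoverable.

At every harvest, including time zero, stain viability, CD3 and CD8 first. Treat with a Foxp3 fixation and permeabilization set, block Fc receptors, and incubate with clone DX12, anti-IL-17A and anti-IFN-γ in permeabilization buffer for 30 minutes at 4°C. DX12 works on cells prepared this way, whereas substitutes need testing. Wash twice in that buffer and set boundaries with permeabilized fluorescence-minus-one controls. Express CD161+ producers as a fraction of all CD8+ producers of each cytokine, labelled as surface plus intracellular CD161.

Support for this fix is limited, so run both staining orders on a few donors. Retention, the stimulated CD161+ frequency over the unstimulated frequency, should move toward one with intracellular staining. If it remains low, inspect cell death and use shorter stimulations.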